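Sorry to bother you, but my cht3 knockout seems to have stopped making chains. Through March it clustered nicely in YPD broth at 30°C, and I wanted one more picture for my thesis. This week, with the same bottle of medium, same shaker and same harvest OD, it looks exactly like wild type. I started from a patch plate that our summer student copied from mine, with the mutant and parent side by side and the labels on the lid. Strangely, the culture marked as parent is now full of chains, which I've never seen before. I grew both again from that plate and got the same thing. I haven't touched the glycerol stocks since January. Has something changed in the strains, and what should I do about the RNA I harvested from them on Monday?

Your strains have almost certainly been swapped, rather than changed. The knockout losing its chains just as the parent gains them suggests that the lid was rotated or the patches were reversed during copying. Regrowing from that plate would simply repeat the mix-up.

- Keep the plate, mark its base, and run colony PCR on both patches for the CHT3 coding region and a deletion junction. The chain-forming "parent" should have only the junction. If a patch gives both products, suspect a mixture.
- Streak both January glycerols onto separate plates labelled on the base. Use these as PCR controls and for your thesis picture.
- Keep Monday's RNA at minus 80°C with its original labels, since it's probably fine. Test each sample directly by RT-qPCR for CHT3, using primers within the deleted region, with ACT1 and no-RT controls. The true knockout should have essentially no CHT3 signal.

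If the RNA shows a clean reversal and the PCR agrees, relabel it, record the correction and use it. If both samples express CHT3 or the results are ambiguous, harvest again from the verified stocks. Check anything else started from the student's plate too, although work from your own original plate should be unaffected.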